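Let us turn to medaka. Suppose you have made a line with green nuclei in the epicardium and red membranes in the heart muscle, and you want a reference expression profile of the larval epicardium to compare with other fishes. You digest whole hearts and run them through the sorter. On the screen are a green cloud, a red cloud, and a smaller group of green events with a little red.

Most of us would call that last group doublets. But in larval zebrafish with comparable reporters, some epicardial cells on the ventricle are themselves weakly red. Throw them away and you have selected by anatomy, probably favoring the outflow tract. That knowledge covers just one reporter pair at one age, so in medaka you have to look.

Set your thresholds with unlabeled and single-color hearts. Then comes the step that matters most: put intact hearts of the same age under the confocal, with enough sensitivity for faint red. Read individual sections, because a projection superimposes epicardium on muscle, and count the green cells with and without red in each region.

If the two-color cells are epicardial, sort them too. What would dropping them cost? With V ventricular cells, O outflow tract cells and a ventricular fraction f discarded, the outflow share becomes O/[O+(1−f)V], assuming equal recovery. Imagine equal numbers and half the ventricular cells lost: one half becomes two thirds. If the epicardium shows no red, keep your strict gate.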